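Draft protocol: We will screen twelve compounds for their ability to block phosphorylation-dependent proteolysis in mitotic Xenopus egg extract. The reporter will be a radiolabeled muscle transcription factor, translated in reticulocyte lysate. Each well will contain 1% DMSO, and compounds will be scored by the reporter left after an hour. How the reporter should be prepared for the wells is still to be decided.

Comments: The reporter comes out of an enzyme mixture that can do more than synthesize it. Such steps can create forms that are later credited to the experiment. PCR across the plant bZIP60 splice site, for instance, gives a small "spliced" peak from wholly unspliced template, probably because hairpins disturb copying.

In this screen, lysate kinases can phosphorylate the reporter before it meets any compound. For one muscle factor, that speeds its conversion in extract to a hyperphosphorylated form that escapes destruction. If yours behaves similarly, even solvent controls will retain reporter, narrowing the range in which weak inhibitors can be seen. Test for this before screening.

1. Divide one translation, and leave half untreated.
2. Incubate the rest with bead-bound alkaline phosphatase for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Soluble enzyme would carry over into the extract.
3. Spin each half through a desalting column, removing beads and free label.
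4. Compare their final levels in the same extract, with solvent only and equal lysate volumes.
5. Screen with treated reporter if it disappears more completely. If the two agree, omit the treatment.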